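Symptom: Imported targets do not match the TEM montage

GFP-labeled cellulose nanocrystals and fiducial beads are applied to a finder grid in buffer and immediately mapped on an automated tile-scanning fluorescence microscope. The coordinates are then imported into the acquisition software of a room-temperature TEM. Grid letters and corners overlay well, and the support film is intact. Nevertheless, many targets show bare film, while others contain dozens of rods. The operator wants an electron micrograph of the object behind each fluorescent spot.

Likely cause: The map was made wet, and the crystals moved and clumped as the grid dried. Good agreement at the grid corners suggests that the coordinate transfer is sound. More beads or a more flexible fit cannot recover particles that traveled independently. Mapping an already dried grid is a poor alternative because GFP fades sharply and clumps still form.

Remedy: Make a new grid with the crystals in 1% gelatin. This holds them apart and in position through both instruments, retains their fluorescence, and does not mask them in TEM.

1. Adjust the crystals to 0.002 mg/mL. If starting with unlabeled stock, incubate with 0.05 mg/mL GFP-fused carbohydrate-binding module for 30 minutes at room temperature.
2. Add an equal mass of 2% gelatin, roughly 50 µL to 50 µL. Food-grade gelatin is adequate.
3. Keep at 45 °C for 15 minutes, then let the mixture return to room temperature.
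4. Pipette 5 µL onto a Formvar/carbon finder grid, wait 2 minutes, and blot.
5. Scan without delay in the GFP or FITC channel, using 10× for the overview and a 40×/0.95 air objective for targets. Save landmarks, and avoid the bars, which can give background.
6. Let the grid dry and load it into the TEM. Do not wash or stain it, since liquid may release the crystals.
7. Verify that neighboring objects form the same pattern in both images before launching the full run. Count crystals in TEM, since fluorescence cannot resolve below about 200 nm.

Further checks: Dilute the sample if spots overlap, and blot more thoroughly if contrast is weak. Run a blank containing only gelatin. Measure dimensions on a separate, negatively stained grid without gelatin, because embedded crystals can appear longer.

Experience with this remedy is slight and confined to bacterial cellulose. Measure remaining offsets against grid landmarks on your system, and validate other particles or heat-sensitive labels separately. Successful matches do not establish the fraction detected or sensitivity in tissue.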